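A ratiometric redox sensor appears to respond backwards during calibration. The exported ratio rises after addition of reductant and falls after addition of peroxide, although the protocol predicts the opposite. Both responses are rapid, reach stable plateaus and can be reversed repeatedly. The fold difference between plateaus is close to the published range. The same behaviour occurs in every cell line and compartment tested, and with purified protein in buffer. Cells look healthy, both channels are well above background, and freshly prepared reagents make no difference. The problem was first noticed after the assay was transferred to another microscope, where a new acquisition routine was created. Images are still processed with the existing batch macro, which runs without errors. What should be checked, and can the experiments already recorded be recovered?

The new acquisition routine has almost certainly reversed the channel order, so the macro divides the wrong way round. Your experiments should be fully recoverable.

1. Compare the wavelengths for each channel in old and new metadata with what the macro assumes.
2. Check a raw peroxide response. With roGFP2, the 405 nm signal should rise and the 488 nm signal fall. HyPer does the opposite.
3. Correct the macro's assignments, ideally selecting by wavelength, and reprocess the affected raw files, including calibrations.

If only exported ratios survive, take their reciprocals. This is exact for individual pixels or ratios of mean intensities, but not for averaged ratios, and it won't repair backgrounds or masks applied to the wrong channel. Recalculate oxidation values and statistics using calibrations from the same microscope.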